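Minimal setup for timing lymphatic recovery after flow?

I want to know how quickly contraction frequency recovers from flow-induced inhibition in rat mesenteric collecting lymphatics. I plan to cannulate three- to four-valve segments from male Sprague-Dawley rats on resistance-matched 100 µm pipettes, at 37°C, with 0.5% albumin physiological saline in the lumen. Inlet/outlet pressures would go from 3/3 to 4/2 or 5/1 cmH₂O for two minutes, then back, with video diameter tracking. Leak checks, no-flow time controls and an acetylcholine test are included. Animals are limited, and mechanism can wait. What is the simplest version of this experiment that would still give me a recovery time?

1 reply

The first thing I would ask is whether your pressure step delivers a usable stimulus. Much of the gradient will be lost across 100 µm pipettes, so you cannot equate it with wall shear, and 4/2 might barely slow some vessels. Would 5/1 do much better, with three or four valves' worth of vessel adding resistance? I can't assume so, and acetylcholine tests the endothelium without testing shear. Only experimental evidence answers this, and there is not much of it: such long segments seldom slow at either gradient in ordinary albumin saline. Most do once shortened to two valves or given 1 mM luminal L-arginine, a nitric oxide precursor. As planned, you would probably have no inhibition to recover from.

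The simplest version uses two-valve segments, with no supplement. Record baseline at 3/3, two minutes at 5/1 and ten minutes back at 3/3, timing recovery from individual contraction intervals. Check that the first vessels clearly slow on your rig before using more animals.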